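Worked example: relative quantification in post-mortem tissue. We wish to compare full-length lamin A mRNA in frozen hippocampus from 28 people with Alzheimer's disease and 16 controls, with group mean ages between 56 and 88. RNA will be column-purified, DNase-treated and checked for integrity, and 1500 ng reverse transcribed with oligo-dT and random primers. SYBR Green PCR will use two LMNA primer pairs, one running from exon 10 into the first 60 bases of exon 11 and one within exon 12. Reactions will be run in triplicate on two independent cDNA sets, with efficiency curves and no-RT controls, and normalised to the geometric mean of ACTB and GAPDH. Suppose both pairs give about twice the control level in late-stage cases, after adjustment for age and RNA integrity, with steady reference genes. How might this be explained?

Both primer pairs detect sequence present in lamin A mRNA but absent from lamin C. Progerin lacks only the last 150 bases of exon 11, so both would amplify it too. However, progerin in people without progeria is scarce, roughly a percent of lamin A mRNA or less, and would have to rise around a hundredfold to double the signal. That is implausible here.

The result therefore indicates about twice as much full-length lamin A mRNA in late-stage hippocampus. Cells may transcribe more LMNA, stabilise the message or favour lamin A over lamin C processing. Neuronal loss and gliosis could also increase the share of cells that express lamin A strongly.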